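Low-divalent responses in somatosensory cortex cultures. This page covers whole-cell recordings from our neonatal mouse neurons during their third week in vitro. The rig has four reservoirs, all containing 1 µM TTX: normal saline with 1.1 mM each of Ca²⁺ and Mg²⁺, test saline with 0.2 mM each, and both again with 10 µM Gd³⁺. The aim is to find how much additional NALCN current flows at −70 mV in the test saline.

Most people first measure Gd³⁺ block at rest, where an outward current, also recruited by low divalents and blocked by Gd³⁺, may offset NALCN.

1. Record steps spanning −100 to −50 mV, because this poorly characterized current needs checking locally.
2. Subtract the test-minus-normal response in Gd³⁺ from that without it. Reversal well short of 0 mV reveals interference.
3. Use 70% of the −100 mV result, since interference appears least there and driving force shrinks toward rest.
4. Label it approximate, with larger values possible, because scaling assumes ohmic NALCN, yet hyperpolarization can lower its conductance in cell lines.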